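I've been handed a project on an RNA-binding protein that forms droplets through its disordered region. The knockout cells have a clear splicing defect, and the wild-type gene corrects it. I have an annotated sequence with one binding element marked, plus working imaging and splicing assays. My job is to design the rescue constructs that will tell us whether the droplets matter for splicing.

Most people would first replace every aromatic outside the binding element. But I couldn't interpret a failed rescue, because those residues may do other work. TDP43's helix-flanking tryptophans support splicing yet are dispensable for droplets, while changing just its phenylalanines to serine stops condensation and largely spares splicing. My protein may divide things differently. I'll count each aromatic type outside the element, turn the commonest into serine, and widen only if droplets persist. Rarer types get separate constructs. If a noncondensing version rescues at matched expression, that argues against a requirement.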